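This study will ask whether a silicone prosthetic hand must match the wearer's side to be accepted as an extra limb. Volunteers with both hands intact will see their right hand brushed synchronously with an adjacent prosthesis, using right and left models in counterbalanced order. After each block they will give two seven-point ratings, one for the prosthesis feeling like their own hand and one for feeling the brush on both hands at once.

The two ratings will be scored separately. With rubber hands in this arrangement, a left hand lowers ownership while touch on both hands is still rated highly, so an average could hide the effect of side. We will apply the same reasoning to silicone prostheses.

Touch will be reported as a secondary outcome, and high values with the left model will not count as acceptance. Ownership will be the primary outcome, and we will judge whether side matters by a paired comparison of that rating between the right and left models.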